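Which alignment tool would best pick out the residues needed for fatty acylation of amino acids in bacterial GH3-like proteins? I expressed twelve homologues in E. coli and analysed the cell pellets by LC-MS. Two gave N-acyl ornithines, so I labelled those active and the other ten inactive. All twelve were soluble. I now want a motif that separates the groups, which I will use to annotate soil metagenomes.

Check your labels before aligning, because working GH3-like enzymes can yield nothing detectable in living E. coli. Your motif could end up separating active proteins from other active proteins. Retest all twelve as crude lysates with ornithine, 5–10 mM ATP, 10 mM MgCl₂ and Triton-dispersed free fatty acid, alongside vector and no-ATP controls. Offer palmitate and 3-hydroxypalmitate separately, since the hydroxy acid typical of ornithine lipids may barely register. How often homologues are missed is unknown, so relabel yours from these reactions and then look for motifs.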